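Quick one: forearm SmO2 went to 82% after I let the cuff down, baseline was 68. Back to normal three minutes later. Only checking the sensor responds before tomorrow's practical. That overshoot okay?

Yes, that overshoot is normal reactive hyperaemia. The small vessels dilate while the cuff is up, so on release blood arrives faster than the muscle can use its oxygen. Going from a baseline of 68% to 82% and settling within three minutes is just what you want to see, and your sensor is responding properly.

For tomorrow, keep the same site and cuff settings, record a couple of minutes of quiet baseline, and keep the arm still and the sensor covered against stray light. Let the cuff down quickly for the clearest overshoot. Expect its size to vary between students, with smaller swings in those who have more fat over the muscle.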